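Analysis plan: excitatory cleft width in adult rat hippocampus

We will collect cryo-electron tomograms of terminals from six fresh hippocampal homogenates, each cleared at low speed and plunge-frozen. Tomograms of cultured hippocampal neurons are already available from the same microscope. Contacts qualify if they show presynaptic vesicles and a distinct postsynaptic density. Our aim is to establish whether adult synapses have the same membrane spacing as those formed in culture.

Before measuring, we will trace each isolated contact's postsynaptic membrane in three dimensions and label it sealed, open or uncertain. Open patches can have clefts about 30% too wide despite a preserved density, so pooling could make isolation look like maturation. Sealed compartments tend to retain intact spacing and will be our internal control. We will report the classes separately and compare the sealed class with cultures using identical landmarks. Because support for this widening is thin, we will calculate open minus sealed within every homogenate and check that it recurs.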